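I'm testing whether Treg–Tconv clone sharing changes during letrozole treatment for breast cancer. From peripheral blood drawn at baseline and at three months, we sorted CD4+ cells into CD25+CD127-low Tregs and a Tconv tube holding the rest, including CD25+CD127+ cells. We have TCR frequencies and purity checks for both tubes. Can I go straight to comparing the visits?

Yes, you can. Counting CD25+CD127+ cells as Tconv can inflate overlap in breast tumor tissue, where they may resemble activated Tregs. Your cells came from blood, where that population is mostly conventional memory or activated cells, so your two gates are appropriate.

For each patient and visit, calculate Morisita–Horn similarity as 2Σpq/(Σp² + Σq²), with p and q being each clone's frequencies in the two tubes. Check whether sort impurity explains lopsided matches, keep sampling depth comparable, and test the within-patient change with a paired analysis.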